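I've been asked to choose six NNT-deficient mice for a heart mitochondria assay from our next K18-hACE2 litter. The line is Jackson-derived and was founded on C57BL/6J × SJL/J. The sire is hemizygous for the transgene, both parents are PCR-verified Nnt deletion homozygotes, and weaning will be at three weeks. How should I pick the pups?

I'd be relying on a trait of one strain in a line descended from two. That can fail when the other ancestor's allele is still circulating unnoticed. In K18-hACE2, intact Nnt can turn up despite a C57BL/6J label, probably from the founders, and carriers then get mistaken for deficient mice.

For that to happen in this litter, a parent would need an intact copy to pass on. Both have been tested directly, and neither has one. Every pup will inherit two deleted alleles, whatever else remains in its background.

Any six will therefore meet the requirement, with no individual Nnt testing. I'll do the routine transgene typing at weaning, choose at random among healthy pups, and record them as homozygous for the deletion by parentage.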